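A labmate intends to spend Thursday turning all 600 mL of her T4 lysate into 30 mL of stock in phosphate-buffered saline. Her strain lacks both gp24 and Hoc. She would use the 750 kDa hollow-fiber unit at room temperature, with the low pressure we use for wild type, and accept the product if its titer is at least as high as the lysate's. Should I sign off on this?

Her criterion would pass a 95% loss, since the volume shrinks twentyfold. T4 missing these two head proteins also loses more infectivity in this procedure than wild type does, for reasons still unsettled.

Ask her to run small portions of both strains first, with untreated lysate and lysate diluted 100-fold in the saline held equally long. From same-day plaque assays, she should calculate recovery as output titer × volume divided by input titer × volume. Approve the full batch once repeated runs return enough of the mutant.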